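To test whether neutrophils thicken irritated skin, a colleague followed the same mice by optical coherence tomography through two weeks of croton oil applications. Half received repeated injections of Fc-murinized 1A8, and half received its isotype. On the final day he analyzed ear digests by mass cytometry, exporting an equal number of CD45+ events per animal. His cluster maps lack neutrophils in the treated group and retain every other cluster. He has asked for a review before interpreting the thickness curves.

The maps show which populations remain, but equal event numbers cannot show whether any population grew. This antibody can remove neutrophils completely while increasing monocytes in blood and inflamed skin. Those monocytes could substitute for neutrophils or shift thickness themselves, whichever instrument records it. Cluster frequencies will not settle the matter, because removing a fraction f of leukocytes multiplies all remaining shares by 1/(1−f). He should proceed as follows.

1. Pair every depleting antibody with an inflamed group given its matching isotype.
2. Collect blood before treatment, 24 hours after each dose and immediately before redosing, and collect ears at the endpoint. This will need a new cohort.
3. Exclude the masked Ly6G signal from clustering. Among live CD45+ CD11b+ cells, define neutrophils as Ly6C-intermediate, Siglec-F-negative and, in blood, CD115-negative. Define monocytes by CD115 in blood and high Ly6C in skin.
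4. Count live CD45+ cells in an aliquot before staining losses occur. Multiply that total by each population's share to obtain cells per microliter or per ear, then calculate depleted-to-control ratios with confidence intervals.
5. Accept the regimen only if neutrophils remain low and monocytes show no material change in either direction, judged against control variability. Broad intervals leave this undecided.
6. If monocytes increase, repeat the imaging and counting with rat 1A8. It may deplete inadequately, especially in C57BL/6 mice or over long courses, and may not spare monocytes. Should it fail, apply the same checks to genetically neutropenic mice.

Matching effects across regimens support a role for neutrophils. Two null results argue against one if tissue neutrophils dropped substantially each time. An effect confined to rat antibody hints at monocyte compensation, whereas one confined to murinized antibody cannot separate deeper depletion from monocytosis.

Support for this concern is modest, and the extra monocytes have not been shown to change thickness. If his absolute counts prove stable, one regimen will do.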